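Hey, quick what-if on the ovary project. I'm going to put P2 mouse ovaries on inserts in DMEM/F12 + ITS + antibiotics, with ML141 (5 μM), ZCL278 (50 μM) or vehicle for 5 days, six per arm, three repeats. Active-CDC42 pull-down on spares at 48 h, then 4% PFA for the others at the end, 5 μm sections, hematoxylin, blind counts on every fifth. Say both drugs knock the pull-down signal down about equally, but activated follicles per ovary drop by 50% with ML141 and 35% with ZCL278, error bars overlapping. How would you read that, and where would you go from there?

Let's follow a primordial follicle from P2 to our tally. It can stay dormant, activate or die, and both dormancy and death lower the activated count. So could five days of drug simply be killing oocytes? General toxicity would have to remove roughly a third to a half of them, which should be obvious on our sections as depleted primordial follicles and degenerating tissue. These are ordinary working concentrations, and the compounds are chemically unrelated and inhibit CDC42 differently: ML141 interferes with nucleotide binding, while ZCL278 targets the interaction with an exchange factor. Similar off-target killing by both is less likely than an effect through the target we have watched them both suppress.

Next, our follicle has to appear in a counted section. Smaller growing oocytes are caught less often, but if we score nuclei, shrinking one from roughly 15 to 13 μm costs only about 10% in 5 μm sections. That cannot explain either drop.

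Finally, we compare the totals. With this uncertainty, 50% and 35% are compatible with one shared effect, and a semiquantitative pull-down at 48 hours would not promise identical inhibition over five days anyway.

We would read this as two inhibitors agreeing that CDC42 activity promotes follicle activation, without ranking them or chasing the gap. We would tally primordial and total follicles on the existing slides, expecting a preserved pool, then move to Cdc42 knockdown or oocyte-specific deletion. For mechanism, we would measure phospho-AKT and FOXO3 nuclear export, and test whether PTEN inhibition restores activation.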